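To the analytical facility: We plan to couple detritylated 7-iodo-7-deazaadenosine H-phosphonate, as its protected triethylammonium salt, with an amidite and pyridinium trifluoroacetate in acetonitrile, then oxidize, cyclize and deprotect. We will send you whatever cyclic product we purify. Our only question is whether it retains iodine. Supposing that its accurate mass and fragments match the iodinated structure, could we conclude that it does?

Reply: Your route omits a stage whose obvious task is already done, which can mean forfeiting a less obvious one. The usual acid and pyridine treatment also helps this salt dissolve in acetonitrile, and without it the coupling may well be poor, even with extra activator. That would mislead anyone using the yield to judge the building block.

Your question, however, concerns the composition of the molecules that you isolate. Starting material left undissolved reduces their number, but it cannot make a deiodinated product show the mass of an iodinated one. The two differ by about 126 Da.

So yes, a matching molecular ion and an iodinated base fragment would establish that the purified product retains iodine. Submit it in the ordinary way, with the expected formula, for accurate mass and fragmentation.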